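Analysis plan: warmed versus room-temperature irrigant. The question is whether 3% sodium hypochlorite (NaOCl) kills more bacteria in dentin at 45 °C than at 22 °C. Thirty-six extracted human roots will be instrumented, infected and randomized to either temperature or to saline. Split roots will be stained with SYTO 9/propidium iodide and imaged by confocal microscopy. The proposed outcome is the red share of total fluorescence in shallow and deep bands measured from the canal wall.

Human root dentin exposed to NaOCl and EDTA fluoresces red after staining whether or not it contains bacteria. This background raises the red share, so an uncorrected comparison with saline could credit NaOCl with killing that never occurred. The analysis will therefore proceed as follows.

1. Specimen eligibility. Only roots prepared without NaOCl will be included. Canals will receive saline between files, sonically activated 17% EDTA and an ultrapure water rinse. This step has priority because it avoids building background into every group and still permits colonization.

2. Matched controls. Background also appears when NaOCl is used only as the treatment, although that observation is unquantified. Additional uninfected roots will therefore undergo each of the three treatments, with matching temperature, volume and contact time.

3. Acquisition. All specimens will share one staining protocol and identical microscope settings. Uninfected roots will be imaged before and after staining. Red in excess of the saline controls before staining will suggest autofluorescence, and an excess only afterward will suggest dye binding.

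4. Background estimation. Each treatment and depth band will have its own estimate, since illustrative images of NaOCl/EDTA-prepared dentin show intertubular staining near the canal that fades to peritubular staining farther in.

5. Scoring. No standard criteria separate dentin from bacterial signal. Our first approach will be to derive exclusion rules from the intensity and location of red in the matched controls, and fix them before viewing infected specimens. The outcome will be retained red/(retained red + bacterial green), averaged by band within each root.

6. Culture. The unstained half of each infected root will be sampled at both depths and plated on the day of treatment, giving a measure independent of fluorescence.

7. Decision. Warming will be judged better if the 95% confidence interval for the corrected difference lies wholly in its favor. In bands where the signals cannot be separated, colony counts will decide the comparison.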